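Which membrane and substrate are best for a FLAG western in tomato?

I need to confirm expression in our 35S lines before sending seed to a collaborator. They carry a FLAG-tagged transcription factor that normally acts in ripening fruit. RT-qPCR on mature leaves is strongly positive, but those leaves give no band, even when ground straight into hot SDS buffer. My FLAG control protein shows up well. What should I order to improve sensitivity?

Try fruit before buying anything. Your control shows that detection works, and 35S cannot guarantee that a protein survives everywhere it is transcribed. Some transcription factors seem to be cleared by the proteasome in leaves while persisting in the organs where they normally work. Hot SDS only preserves what was present when you picked the leaf.

Look up the ripening stage at which the endogenous gene peaks, or find it by qPCR on wild-type fruit. Run transgenic fruit of that stage next to leaf, with untransformed samples of each and your FLAG control. If fruit gives a specific band, check every line using equally ripe fruit. Keep the leaf-negative plants meanwhile.

To investigate the empty lanes, isolate leaf protoplasts from a stable line and split them between 50 µM MG132 and a DMSO control. Lyse portions immediately, after two hours and after four. Signal emerging only in the treated cells suggests that leaves make the protein and then destroy it.

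This advice rests on limited evidence from wheat, so let your own side-by-side blot decide whether it holds in tomato.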